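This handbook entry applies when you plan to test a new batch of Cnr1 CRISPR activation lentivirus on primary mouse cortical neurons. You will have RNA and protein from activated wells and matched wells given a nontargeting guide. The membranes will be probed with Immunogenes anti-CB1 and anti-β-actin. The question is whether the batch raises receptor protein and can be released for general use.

1. Verify that Cnr1 mRNA is up, because this shows that the virus activates the gene.
2. Load a twofold dilution series from both conditions, because a saturated band can look constant.
3. Draw separate boxes near 45 and 33 kDa, and read each within its linear range. This step matters most. Expect the weaker 45 kDa band to increase about two- to fivefold with no clear change in the dominant 33 kDa band. Reading only the dominant band could condemn a good batch, and one large box would dilute the response.
4. Divide each signal by its lane's β-actin to correct for loading, then by the control average for the same band.
5. Enter both fold changes by apparent mass, even if one is unchanged. Results vary between laboratories, so use these entries to check the pattern here.
6. Release the batch if both bands rise. If just one rises, release it once a second antibody or functional assay agrees. If neither rises, hold the batch and reblot with another antibody, such as Cayman anti-CB1.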